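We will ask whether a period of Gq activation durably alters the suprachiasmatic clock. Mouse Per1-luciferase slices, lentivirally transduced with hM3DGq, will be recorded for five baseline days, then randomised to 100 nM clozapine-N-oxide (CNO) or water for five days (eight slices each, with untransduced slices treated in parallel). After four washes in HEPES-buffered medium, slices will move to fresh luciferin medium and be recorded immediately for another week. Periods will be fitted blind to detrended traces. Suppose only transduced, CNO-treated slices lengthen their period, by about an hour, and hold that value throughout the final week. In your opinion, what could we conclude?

I first ask what separates the responding slices from their controls, besides past Gq activation. Transduced slices given water share the virus and receptor, untransduced slices given CNO share off-target drug effects, and all share ageing and washing. The medium change could reset phase differently in stimulated slices, so that error needn't cancel. However, a shift with a few transient cycles would hardly add an hour to every cycle for a week.

Leftover CNO wouldn't cancel either, since only the responding group has both drug and receptor. Could enough remain? I would need roughly nanomolar concentrations, around a percent of the dose or more. CNO is a reversible, fairly water-soluble agonist, and a slice holds roughly a microlitre or less. Even 10% carryover at each wash leaves about 0.01 nM, and drug emerging from the tissue would be diluted roughly a thousandfold in a typical dish. Continued stimulation therefore seems unlikely.

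I would conclude that five days of Gq activation in the transduced cells lengthens the slice's Per1-luciferase period by about an hour, and that this change outlasts the stimulus by at least a week. That is a durable alteration of the clock in culture, although it doesn't establish permanence or distinguish changes within cells from altered coupling between them.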